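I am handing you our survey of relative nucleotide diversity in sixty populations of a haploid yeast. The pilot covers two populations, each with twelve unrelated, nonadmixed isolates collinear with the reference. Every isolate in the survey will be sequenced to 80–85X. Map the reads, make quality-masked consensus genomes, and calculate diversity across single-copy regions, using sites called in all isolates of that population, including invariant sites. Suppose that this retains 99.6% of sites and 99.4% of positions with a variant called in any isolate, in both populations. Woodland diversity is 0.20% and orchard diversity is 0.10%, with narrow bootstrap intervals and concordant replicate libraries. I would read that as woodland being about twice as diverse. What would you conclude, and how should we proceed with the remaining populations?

I need to ask whether two equally diverse populations could come out at 0.20% and 0.10% through this pipeline. The strongest candidate is reference bias. If orchard isolates carried divergent stretches that mapped poorly, requiring a call in every isolate would discard their most variable sites. Replicate libraries would repeat that loss, and bootstrapping would not reveal it.

But the retention figures test this. Both populations keep 99.6% of sites and 99.4% of known variant positions, so variants are only slightly overrepresented among the losses, and equally so in each. Could the missing sites hide variants never called in anyone? To supply the missing 0.10 percentage points, that 0.4% of sequence would need diversity around 25%, in the orchard alone. That is implausible for collinear, single-copy regions.

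Could woodland be inflated instead? Errors would have to add about one pairwise difference per kilobase. With haploid genomes at 80–85X, quality masking and concordant libraries, random miscalls should be far below that. Collapsed paralogues could give reproducible false variants, but the single-copy restriction and collinearity leave little room for them. Depth is matched, and including invariant sites gives the correct denominator.

That leaves sampling. Repeated clones could depress orchard diversity, or mixed ancestry could raise woodland diversity, but the isolates are unrelated and nonadmixed. Twelve isolates will miss many rare alleles, yet those contribute little to average pairwise differences, and the narrow intervals argue against a few unusual regions driving the contrast.

None of these alternatives survives at anything like the size needed. I am confident that woodland has about twice the nucleotide diversity of orchard across the single-copy genome. The result does not say why they differ, but the survey only asks for relative diversity. The remaining isolates will be sequenced to the same depth, so the pilot represents the conditions under which the method will be used.

I will accept the twofold reading and run the other fifty-eight populations through the pipeline unchanged.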